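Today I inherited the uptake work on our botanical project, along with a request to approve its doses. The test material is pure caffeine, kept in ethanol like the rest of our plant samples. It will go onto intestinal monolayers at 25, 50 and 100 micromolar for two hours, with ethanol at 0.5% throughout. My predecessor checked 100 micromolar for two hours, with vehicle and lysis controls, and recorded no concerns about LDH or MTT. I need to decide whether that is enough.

The question is whether the highest dose also gives the highest exposure. That can fail with crude ethanolic extracts, whose hydrophobic constituents may drop out of aqueous medium at high concentrations. Cells can then look fine at the top and leak at a severalfold lower dose, even while MTT looks healthy.

Here, though, I have pure caffeine. At 100 micromolar it comes to about 0.02 mg/mL, roughly a thousandth of its solubility in water. It will stay dissolved, and there are no accompanying constituents to precipitate. Keeping the stock in ethanol does not change that. The cells given 25 or 50 micromolar really will see a quarter or a half of the tested concentration.

The existing check also matches the planned duration, and the solvent level is the same across doses. I can read it in the ordinary way, with no need for an extended series or a centrifugation test.

I will approve all three doses for two hours, keep the usual controls, and take a routine LDH sample from the uptake wells.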